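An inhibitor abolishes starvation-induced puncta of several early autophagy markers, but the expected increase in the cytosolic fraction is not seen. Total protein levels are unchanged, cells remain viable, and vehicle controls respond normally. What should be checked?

Check first whether the markers are still on membranes but no longer visibly clustered. Puncta report local concentration, whereas fractionation reports what sediments, so proteins spread over tiny stalled precursors or across the ER can vanish as dots without becoming cytosolic.

Before investing in that explanation, compare fed and starved vehicle samples. If starvation produces no measurable shift into the membrane fraction, you cannot expect to detect its reversal. Wortmannin (about 100 to 200 nM in mammalian cells) is a useful positive control for WIPI2 release.

These are the possibilities I would work through:

- The markers reach membranes, and may even accumulate there, but phagophores fail to assemble or expand. Image them with an ER marker, compare their FRAP recovery with free GFP, and float the membranes through a density gradient. Retained flotation and slow recovery point to a defect after membrane binding. Stalled precursors remain an inference without immunoelectron microscopy.
- The punctate pool is too small to register. If only 5% of a protein is in puncta and most is already soluble, complete release will be lost in blot noise. Measure loss from the membrane fraction instead, within the linear range of detection.
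- The markers pellet without being on membranes. Large complexes and aggregates can do this, but they will not float and usually resist 1% Triton X-100. If the inhibitor causes this, lower the dose and try an unrelated compound against the same target.
- The preparation erases the difference. Peripheral proteins can detach on dilution or rebind as inhibitor washes out. Keep the inhibitor in all buffers, work quickly, and cross-check with brief digitonin permeabilisation.

For the next run, match the dose and timing used for imaging, and collect input, low-speed pellet, and the supernatant and pellet from an hour at 100,000 g. Load equal cell equivalents, with soluble and membrane controls such as GAPDH and calnexin.

Measure ATG8/LC3 lipidation too, with and without a degradation block to separate production from turnover. If early markers stay on membranes while lipidation falls, the block probably follows their recruitment and lies at or before lipidation. If both persist, suspect an assembly defect that spares lipidation.

If fractionation remains uninformative, film inhibitor addition and washout to see which marker leaves and returns first. Because several respond together, also check a shared upstream step, starting with TOR reactivation and ULK1/ATG1 activity, and confirm that autophagic flux actually falls.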